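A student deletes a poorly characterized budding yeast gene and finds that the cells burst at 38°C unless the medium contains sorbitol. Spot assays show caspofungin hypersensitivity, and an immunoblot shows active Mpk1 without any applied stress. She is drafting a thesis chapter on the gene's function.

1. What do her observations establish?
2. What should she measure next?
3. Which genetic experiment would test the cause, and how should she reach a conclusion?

1. Wall stress depends on internal pressure as well as wall strength, so her observations establish only that the wall is constantly stressed. Cells overloaded with glycerol reinforce their walls yet behave just like hers. Sorbitol offsets their turgor, heat adds stress, and caspofungin prevents reinforcement. Calling the wall weak could get its condition backwards.

2. She needs digestion rates and glycerol levels. She should resuspend washed log-phase cells in water (A600 about 0.7) and track the fraction of starting absorbance with and without 150 µg/ml Zymolyase 20T, beside wild type. She should also measure internal glycerol per unit of culture density in unstressed cells, including fps1Δ as a known accumulator.

3. She should remove GPD1 and GPD2 together, because either remaining gene may supply enough glycerol to sustain lysis. Relief of all three phenotypes, with high glycerol and slow digestion in the original mutant, points to glycerol homeostasis. Persistent phenotypes, ordinary glycerol and rapid digestion point to the wall. The results must agree, since digestibility is not mechanical strength.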